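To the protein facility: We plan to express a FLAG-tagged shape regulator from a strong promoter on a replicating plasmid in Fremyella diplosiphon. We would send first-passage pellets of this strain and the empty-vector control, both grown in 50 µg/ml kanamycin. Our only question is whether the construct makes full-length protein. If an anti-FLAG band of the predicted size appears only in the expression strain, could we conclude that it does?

You are applying a control strain's selection to cells whose plasmid encodes something potentially harmful. Strong selection probably favors extra plasmid copies, and with them damaging amounts of product. Wild-type F. diplosiphon strongly expressing BolA, for instance, lyses above about 3.5 µg/ml, and a healthy first passage doesn't prove that a strain will last.

That could happen to your cultures, and would matter if you were asking about stability or typical expression levels. But you are asking only whether the full-length product is made. Extra copies could darken the band and lysis could weaken it, yet neither would supply a tagged protein of the right size from a construct unable to make one.

So yes, that result would support your conclusion. Send the pellets as planned, and we will run them side by side.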